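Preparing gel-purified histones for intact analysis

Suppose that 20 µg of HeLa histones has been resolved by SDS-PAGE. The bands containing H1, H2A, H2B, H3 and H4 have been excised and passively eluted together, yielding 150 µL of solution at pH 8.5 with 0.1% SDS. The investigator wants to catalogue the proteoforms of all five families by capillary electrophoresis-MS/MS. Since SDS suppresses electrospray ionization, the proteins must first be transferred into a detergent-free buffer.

The choice of precipitant largely determines the result, and for this sample it should be trichloroacetic acid (TCA). Acetone, the conventional choice, can favor H4, leave H1 undetectable, and split signals into +98 Da satellites that resemble proteoforms. The satellites probably form when base condenses acetone into protein-reactive products. Low temperature and brief exposure are unreliable safeguards. Methanol/chloroform/water precipitation and gel filtration can both lose much of certain histones.

1. Add 50 µL of 100% (w/v) TCA dropwise to the 150 µL eluate and mix by inversion. The final concentration is about 25%.
2. Incubate on ice for 30 minutes. Centrifuge at 10,000 × g for 10 minutes at 4 °C and carefully withdraw the supernatant.
3. Wash twice with 500 µL of ice-cold acetone, centrifuging each time at 16,000 × g for 5 minutes at 4 °C. Acetone should pose less risk now that the pellet is acidic.
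4. Air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water, and dry in a vacuum concentrator.
5. Only when no acetone remains, dissolve in 50 mM ammonium acetate, pH 9, using a volume suited to the protein amount.

Support for this procedure is limited and mostly qualitative, so validate it with a standard containing all five histones. Run input, eluate and redissolved pellet in adjacent lanes to separate elution losses from cleanup losses for each band. Against spectra of the unprocessed standard, confirm that H1 persists and no new +98 Da series appears.

Allow for losing up to about half the protein overall, and reassess recovery with much smaller loads or more SDS. TCA favors the larger H1, so inspect H4 closely and correct ratios between families for recovery. TCA also denatures proteins, making it unsuitable for native complexes. Acetone may still be appropriate for acidic histone extracts or other proteins.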